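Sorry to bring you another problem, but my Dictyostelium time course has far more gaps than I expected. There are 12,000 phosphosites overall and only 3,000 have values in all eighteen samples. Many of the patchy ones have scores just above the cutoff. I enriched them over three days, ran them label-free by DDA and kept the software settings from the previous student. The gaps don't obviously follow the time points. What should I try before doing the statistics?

I would first reprocess all eighteen files together with match between runs enabled, if the inherited settings left it off. DDA picks weak precursors inconsistently, so having only a quarter of sites complete is quite ordinary, and the borderline scores fit that explanation. Matching recovers many peptides that were present but never identified in a given run. In MaxQuant, start with the default 0.7 minute matching window and check that the fraction numbers allow all runs to match. In FragPipe, use IonQuant with 1% ion FDR for transfers.

Before starting that search, plot the site count per sample and cluster the samples by presence or absence, labeling them by enrichment day and injection order. Gaps concentrated among weak signals suggest DDA sampling, blocks that follow the day suggest enrichment differences, and a steady decline suggests LC or instrument drift. If one or two poor runs account for most gaps, reinject or exclude them.

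Also check which score is near the cutoff. If it is localization probability, a filter applied to each run may be blanking good measurements. Require 0.75 in at least one run, then retain values for the same peptide peak elsewhere, taking care with positional isomers. Keep identification FDR at 1%, since loosening it mostly adds more patchy sites. If it is the identification score and you used high-resolution HCD at a normalized collision energy of about 35 or above, phosphate loss may be weakening the matches. Try MSFragger on a few files with phosphate only as labile mass offsets instead of a variable modification, localize with PTMProphet, and see whether more confident sites are shared between runs.

You do not need complete data for the statistics. Remove decoys and contaminants, take log2 intensities and median normalize. Assuming six time points in triplicate, keep sites with at least two values at each time point being compared, then use limma, which tolerates gaps. Include enrichment day in the model, provided the time points were spread across days. If each was enriched on only one day, comparisons between days are confounded and need a balanced repeat.

Avoid filling every gap with a low value, which can manufacture changes, and list sites that cleanly appear or disappear separately. If coverage is still too thin and you have material left, rerun it by DIA.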